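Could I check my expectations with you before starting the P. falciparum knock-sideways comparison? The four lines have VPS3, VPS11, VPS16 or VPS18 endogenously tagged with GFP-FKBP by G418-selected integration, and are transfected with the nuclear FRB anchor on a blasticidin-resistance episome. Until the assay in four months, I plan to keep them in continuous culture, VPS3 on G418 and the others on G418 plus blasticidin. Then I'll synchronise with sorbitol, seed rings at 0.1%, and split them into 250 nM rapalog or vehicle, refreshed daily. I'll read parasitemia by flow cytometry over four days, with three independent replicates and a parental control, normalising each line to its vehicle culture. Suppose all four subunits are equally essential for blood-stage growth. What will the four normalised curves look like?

Knock-sideways requires both the tagged protein and its anchor. G418 maintains the integrated tag, but only blasticidin maintains the anchor episome, and the VPS3 line will go without it. P. falciparum episomes segregate unevenly, and four months is about 60 cycles. Even a modest loss of roughly 5% per cycle would leave about 5% of parasites carrying the anchor, while 10% per cycle would leave about 0.2%. A clear growth defect needs most parasites to carry it.

VPS3 might also be intrinsically harder to pull into the nucleus, but nothing given suggests this, and it matters little once the anchor is absent. Overgrowth is another small concern: two cycles at roughly five- to eightfold multiplication take vehicle cultures from 0.1% to about 2.5–6%, which is generally manageable with daily feeding.

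The VPS11, VPS16 and VPS18 curves should therefore fall together, mainly at reinvasion around days two and four. As a rough illustration, 70% inhibition per cycle would give 0.3 and then 0.1 of vehicle. The VPS3 curve will stay near 1, like the parental control, making an equally essential subunit look dispensable. To avoid this, VPS3 should also be kept on G418 plus blasticidin, or all four lines frozen now and thawed under both drugs shortly before use. Anchor expression and rapalog-induced nuclear relocation of GFP should be confirmed before the assay.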